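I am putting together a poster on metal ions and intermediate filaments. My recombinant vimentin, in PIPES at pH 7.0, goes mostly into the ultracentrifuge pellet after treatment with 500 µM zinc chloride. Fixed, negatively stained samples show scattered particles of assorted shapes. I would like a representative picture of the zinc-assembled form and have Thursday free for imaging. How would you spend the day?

Assemble the vimentin on a microscope slide and photograph it there by differential interference contrast, with no rinsing. Zinc can produce long, thick bundles that fixed grids largely miss, so your particles may poorly represent that pellet. Combine 5 µL each of 10 µM vimentin and 1 mM ZnCl₂ on the glass, add a coverslip, and leave it for 15 minutes at room temperature without letting it dry. Start at low magnification. Include 2.5 mM final zinc as a positive control and a protein-free blank, then confirm any fibres by fluorescence using FITC-labelled vimentin.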